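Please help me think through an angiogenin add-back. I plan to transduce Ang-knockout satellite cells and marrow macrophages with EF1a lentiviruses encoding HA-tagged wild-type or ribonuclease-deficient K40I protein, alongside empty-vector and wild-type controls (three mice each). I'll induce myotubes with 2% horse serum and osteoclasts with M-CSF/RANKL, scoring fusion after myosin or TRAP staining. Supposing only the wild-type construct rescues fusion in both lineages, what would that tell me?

K40I could fail to rescue simply because too little is made, but that seems unlikely here. Both constructs share the promoter, backbone and tag, and wild-type rescue would show that delivery works in both cell types. Lys40 is a catalytic residue, and replacing it is expected to cripple RNA cleavage while leaving the fold largely intact. With matched titres, there is little reason for the mutant alone to disappear, and an HA blot readily confirms comparable levels.

Your result would therefore indicate that the fusion defects come from losing angiogenin, that restoring it in these cultures is enough to correct them, and that its ribonuclease activity is needed to form both multinucleated myotubes and osteoclasts.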